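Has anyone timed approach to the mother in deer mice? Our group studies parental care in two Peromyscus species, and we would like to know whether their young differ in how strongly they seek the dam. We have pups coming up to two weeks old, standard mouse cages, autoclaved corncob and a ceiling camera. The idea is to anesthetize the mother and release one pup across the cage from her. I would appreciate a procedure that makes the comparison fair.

Settle the bedding first. Laboratory mouse pups about 13 days old often freeze on a completely clean floor, even with their mother nearby, probably because the place is unfamiliar. If your species differ in that reaction, plain autoclaved corncob could turn a difference in fear into an apparent difference in attachment. If both freeze, you may see no difference at all.

The remedy in laboratory mice is to scent the whole floor with home bedding. I cannot say that deer mice need it, and the best ratio is not established, so include a check.

1. Collect enough dirty bedding from each family's cage to cover all its tests. Use a matching location and number of days since cleaning.
2. Stir 30 cc into 100 cc of clean corncob per trial. Scatter it evenly so that no spot attracts the pup more than another.
3. Lay the mother in a set position, start a single pup at the far end, and film for five minutes. Provide warmth for her and the waiting young.
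4. Throw out the bedding after every pup, clean and dry the cage, and put down another portion of that family's mix. Never substitute plain corncob or a different family's mix during the main experiment.
5. Before collecting real data, run this on spare untreated pups from several litters of both species, with some on clean bedding to see whether the addition matters. Most should set off and arrive. If they sit motionless, rework the bedding before adding minutes. If they travel slowly, lengthen the test, weighing the extra separation for siblings. Then use one protocol throughout.
6. Using belly and back zones, report entry, latency, time summed over both, and mean distance to whichever is nearer. Keep a separate immobility score.
7. Count pups that never arrive as censored at the cutoff. Test several from each litter and allow for litter in your statistics.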